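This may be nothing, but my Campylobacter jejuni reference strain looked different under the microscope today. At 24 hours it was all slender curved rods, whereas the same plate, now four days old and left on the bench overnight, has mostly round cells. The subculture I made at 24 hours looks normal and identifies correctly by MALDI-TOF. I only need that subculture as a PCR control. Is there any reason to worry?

No, that's normal for C. jejuni. The curved rods turn into round (coccoid) forms as cultures age or meet oxygen, so a four-day-old plate left in air overnight is just where you'd expect them. Your subculture was taken before the change, looks right and identifies correctly, so go ahead and use it as your PCR control.

While it's fresh, you can save yourself growing it again:

1. Make a batch of DNA with your usual kit, or heat a small loopful in 200 µl of TE at 95 to 100°C for ten minutes, spin and keep the supernatant. A 1:10 dilution usually amplifies well.
2. Store small aliquots at −20°C to avoid repeated thawing.
3. If you don't already have a stock, freeze a heavy suspension of 24 to 48 hour growth in broth with 15 to 20% glycerol at −80°C.

The old plate may no longer subculture well and can go out with your usual infectious waste.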